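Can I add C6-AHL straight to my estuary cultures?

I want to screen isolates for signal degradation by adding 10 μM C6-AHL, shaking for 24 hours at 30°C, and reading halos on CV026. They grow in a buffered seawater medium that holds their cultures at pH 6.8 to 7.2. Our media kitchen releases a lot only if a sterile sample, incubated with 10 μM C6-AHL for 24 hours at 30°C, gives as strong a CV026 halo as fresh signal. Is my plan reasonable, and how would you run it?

Yes, direct addition is right for your cultures.

The time to avoid it is when the medium removes the response unaided. That happens with R2A and casamino acids media in 75% seawater, where a day's incubation without cells can leave no halo and make every strain seem active. Cells grown in those media are moved into phosphate-buffered saline for the assay. Your kitchen's release rule excludes that problem at exactly the concentration, temperature and duration you will use. Your cultures also stay near neutral, so alkalinity from growth won't account for a lost halo.

I would run it like this:

1. Grow the isolates in a released lot of your medium.
2. Add C6-AHL to each culture to a final concentration of 10 μM.
3. Add the same concentration to uninoculated medium from that lot. This is the routine reference for each run.
4. Shake all the tubes together for 24 hours at 30°C.
5. Record the final culture pH. It should be below about 7.5, as your buffering provides. You measure it separately because a sterile tube cannot reflect changes caused by growth.
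6. Clear the samples by centrifugation, put equal volumes into replicate wells on CV026 agar, and let the color develop.
7. Verify that the uninoculated reference has a strong halo, then list the isolates whose halos are missing or clearly reduced.

Keeping the cultures whole has a real advantage. Any enzyme that a strain has already secreted stays in the tube with the signal, whereas transferring pellets to buffer would discard it. If you later want to look specifically for secreted activity, you can incubate AHL in culture supernatant with the same reference and pH check.

Go ahead with the assay in culture, and put the strains on your list through confirmation.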